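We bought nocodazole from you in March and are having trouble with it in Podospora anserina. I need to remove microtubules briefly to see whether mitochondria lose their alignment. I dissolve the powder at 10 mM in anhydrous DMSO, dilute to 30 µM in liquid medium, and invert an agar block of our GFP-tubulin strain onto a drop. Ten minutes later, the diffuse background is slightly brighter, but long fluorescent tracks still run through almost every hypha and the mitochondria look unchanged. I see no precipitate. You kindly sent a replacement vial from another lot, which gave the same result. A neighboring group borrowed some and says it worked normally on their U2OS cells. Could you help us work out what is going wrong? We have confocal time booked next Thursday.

Most likely, 30 µM is too low. Clearing Podospora microtubule bundles within minutes can take about 350 µM nocodazole, though the requirement varies between labs, so check it against your GFP-tubulin. Two matching lots and the U2OS result argue against faulty material. The brighter background suggests some depolymerization, but with tracks remaining, the unchanged mitochondria tell you nothing yet.

We suggest a 10 mg/mL (33 mM) stock, warmed gently if needed, since yours would give 3.5% DMSO at that dose. Use 10.5 µL per mL of final medium for 350 µM and about 1.1% DMSO. Dilute just before use and check for crystals.

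The other likely contributor is exposure, because the agar block dilutes a small drop. Soak a thin block from the colony edge in 1 mL of drug medium, then mount it in the same solution.

Before Thursday, use any fluorescence microscope to compare soaked blocks in 30, 90, 175 and 350 µM nocodazole and matched DMSO at 10, 30 and 60 minutes. If 30 µM now works at 10 minutes, delivery was the problem. Choose the lowest dose that promptly removes the long tracks, accepting a few residual dots or stubs.

If tracks persist or crystals form, try carbendazim or benomyl, starting at 10 µg/mL from a 10 mg/mL DMSO stock. Should that also fail, chill the sample on ice for 30 minutes in drug, then rewarm in drug to block regrowth. Include a chilled DMSO control, since cold can itself alter mitochondria.

On the day, take z-stacks to confirm microtubule loss in each hypha you score, and include a washout to see whether tracks and alignment recover, since a high dose could also be toxic.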